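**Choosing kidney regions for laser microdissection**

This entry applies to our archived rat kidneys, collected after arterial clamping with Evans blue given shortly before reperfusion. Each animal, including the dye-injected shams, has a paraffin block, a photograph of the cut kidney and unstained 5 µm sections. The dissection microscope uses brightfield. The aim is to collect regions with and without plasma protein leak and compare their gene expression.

1. Select regions from an albumin-immunostained guide section. Leaked dye can be invisible at this thickness, so collecting colorless tubules as intact would contaminate the comparison pool with leaky ones.
2. After retrieval and peroxidase quenching, incubate the guide with rabbit monoclonal anti-albumin (1:1000, 10% goat serum, overnight, 4 °C). Apply peroxidase-conjugated secondary (1:400, 50 minutes), diaminobenzidine (DAB, five minutes) and hematoxylin (one minute). This reveals the protein directly.
3. Include no-primary and DAB-only slides of injured kidney, because hemoglobin also produces brown.
4. Outline tubules with luminal or diffuse cytoplasmic staining as leaky. Disregard vessel contents and small droplets, which shams also show.
5. Inspect an unstained neighboring section, where blue red cells mark blood that entered after injection. Keep regions with uncolored capillaries out of the intact pool, since they may never have reperfused.
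6. Collect positive and negative regions from the same zone on the next section, because expression varies by zone.
7. Check each guide against the gross photograph, since support for this approach is limited and qualitative. Blue parenchyma should accompany albumin staining.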